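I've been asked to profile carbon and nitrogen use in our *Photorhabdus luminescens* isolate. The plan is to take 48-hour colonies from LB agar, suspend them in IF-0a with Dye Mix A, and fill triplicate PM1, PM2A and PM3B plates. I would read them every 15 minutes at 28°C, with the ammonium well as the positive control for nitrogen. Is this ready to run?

Every well will share one background, chosen by the manufacturer for bacteria in general. A test of what cells can use assumes that they work normally in that background. If it holds them back, or leaves them short of something essential, usable substrates look unusable. Replicates won't expose this, since they all carry the same handicap.

Here the background is IF-0a, which is reported to inhibit *Photorhabdus* growth and respiration, for reasons unknown. The tested strains also couldn't use inorganic nitrogen. That evidence comes from one laboratory, but I risk recording an artificially narrow diet, with a positive control that stays blank.

So I'll replace IF-0a with ammonium-free M9 salts: 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, at pH 6.8, with 1× dye. The carbon plates get 0.05% Casamino Acids as organic nitrogen. The nitrogen plates get 20 mM D-mannose and no Casamino Acids. I'll adjust each suspension to 85% transmittance, dilute it 1:100 in its own mix, and dispense 100 µL per well. Before opening the plates, I'll check that glutamine gives more color than no nitrogen, so that it can replace ammonium as my positive control.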